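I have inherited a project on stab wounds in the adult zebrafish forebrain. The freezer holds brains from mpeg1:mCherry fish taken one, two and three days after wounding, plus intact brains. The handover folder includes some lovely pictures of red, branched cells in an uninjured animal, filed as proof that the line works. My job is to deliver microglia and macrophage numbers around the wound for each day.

The proof that the line works comes entirely from uninjured tissue. In adult zebrafish retina, this reporter labels essentially every leukocyte in controls, then misses many apparent macrophages during the first three days after a destructive lesion. Newcomers may be slow to express it, or activated cells may turn it down. That evidence is slim and I cannot assume the brain behaves identically, but these pictures cannot rule it out. I will base my count on L-plastin and measure the gap myself.

First I will cut 5 µm cryosections, keeping the neighbours. They get 30 minutes in 20% goat serum, titrated rabbit anti-zebrafish L-plastin overnight, an hour in far-red secondary, and DAPI.

Next I will outline the wound region by a fixed rule in three or four non-adjacent sections per fish. Every intact nucleus wrapped in L-plastin-positive cytoplasm goes into the tally, even if the cell has no red at all. Swallowed pyknotic nuclei stay out.

In retina I would report 100 × count / length in µm along the base of the outer nuclear layer. The forebrain has no such layer, so I will report cells per section at matched levels. I should also record the outlined area, since swelling could distort any density.

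Only then will I score mCherry and work out 1 − (double-positive cells / L-plastin-positive cells) for each day and for intact brains. That tells me what the reporter misses, though it says nothing about where those cells came from.

Finally, I need Mpx and H&E on the neighbours at every time, because L-plastin also stains other leukocytes. I am looking for irregular, vacuolated cells containing debris, as opposed to neutrophils with banded or segmented nuclei. If the former dominate and Mpx cells are scarce, I can report approximate microglia plus macrophages. If not, I will subtract neutrophils or report total leukocytes.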